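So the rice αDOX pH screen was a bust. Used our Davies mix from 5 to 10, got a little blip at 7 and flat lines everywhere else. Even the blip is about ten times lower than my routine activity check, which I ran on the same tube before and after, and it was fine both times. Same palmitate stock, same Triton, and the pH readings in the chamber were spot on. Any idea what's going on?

Something in the Davies mix is almost certainly inhibiting the enzyme, since your controls clear nearly everything else. The usual recipe contains citrate, phosphate, borate, Tris and KCl. I'd suspect phosphate first, because some α-dioxygenases lose much of their activity in it, though that needs confirming for rice. Next is citrate, which could chelate the enzyme's bound calcium, followed by borate and then total ionic strength. A universal mix carries any inhibitor to every pH, so the blip is probably just where enough activity survived to see.

At your routine pH, spike each component into your normal assay at its screen concentration, using pH-adjusted stocks. Include the complete mix and a KCl control of matching conductivity. If citrate inhibits, see whether restoring calcium helps, bearing in mind that excess precipitates palmitate. If KCl inhibits, simply use less salt. If only the old mix inhibits, remake it.

For the repeat, I'd switch to individual 100 mM buffers: acetate at pH 5 to 6, Tris-HCl at 7 to 9 and glycine-NaOH at 9 to 10. Keep checking the chamber pH, as acetate at 6 and Tris at 7 buffer weakly. Avoid PIPES, HEPES and MOPS, which can also inhibit, and spike-test relatives such as MES before using them. Match ionic strength and use the overlap at pH 9 to expose buffer effects. Add enzyme last, with a routine check every few runs.

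Expect some of the decline at acidic pH to come from poorer palmitate solubility, so note any cloudiness in the chamber.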